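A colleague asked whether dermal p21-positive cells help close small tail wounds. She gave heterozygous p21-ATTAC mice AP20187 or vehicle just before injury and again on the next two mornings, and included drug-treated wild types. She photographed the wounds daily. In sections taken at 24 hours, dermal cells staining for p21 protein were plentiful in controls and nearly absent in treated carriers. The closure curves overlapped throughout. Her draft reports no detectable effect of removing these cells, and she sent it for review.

Her reading is sound. Overlapping curves become suspect when the cells may have survived. A single 2 mg/kg dose can delay closure in homozygotes yet leave heterozygotes unaffected, probably because one transgene copy makes too little caspase. A heterozygous null without evidence of killing therefore calls for a repeat in homozygotes. Late treatment can also mislead, because wound-edge cells produce p21 from stored mRNA in as little as 90 minutes and matter most during the first three days.

Here, treatment began at injury, and the dermal cells were nearly gone at 24 hours. One copy was evidently enough under her regimen, so there is no reason to breed a new cohort.

She should submit the comparison as planned, showing area relative to day 0, confidence intervals for days 1–3, and the cell counts. The claim should stay limited to the dermal population she depleted in this wound model. Findings differ between laboratories, so she should check that her intervals exclude a meaningful delay before using any wording stronger than "no detectable effect."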